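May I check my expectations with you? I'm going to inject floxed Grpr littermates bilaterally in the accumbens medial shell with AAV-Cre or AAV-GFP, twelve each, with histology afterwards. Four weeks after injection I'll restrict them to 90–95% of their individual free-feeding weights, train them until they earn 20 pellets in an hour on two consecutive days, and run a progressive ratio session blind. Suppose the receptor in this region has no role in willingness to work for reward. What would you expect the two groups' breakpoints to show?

Let me think about what could separate the groups if the receptor doesn't affect willingness to work. They're littermates, both get surgery and virus, and both reach the same training criterion, so they should enter the test on a similar footing.

Hunger certainly moves breakpoints, so could one group end up more deprived? That might happen with a fixed ration, if the deletion altered body weight or metabolism. But you're holding each mouse at 90–95% of its own free-feeding weight, so its ration adjusts for that. One group would have to sit consistently at the bottom of that narrow band and the other at the top, and feeding to individual targets gives no reason to expect it.

So I'd expect similar breakpoints in the Cre and GFP groups, with broadly overlapping distributions and similar numbers of presses and pellets earned. Progressive ratio performance varies a good deal between mice, so with twelve each the means won't be identical, but there should be no systematic difference.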